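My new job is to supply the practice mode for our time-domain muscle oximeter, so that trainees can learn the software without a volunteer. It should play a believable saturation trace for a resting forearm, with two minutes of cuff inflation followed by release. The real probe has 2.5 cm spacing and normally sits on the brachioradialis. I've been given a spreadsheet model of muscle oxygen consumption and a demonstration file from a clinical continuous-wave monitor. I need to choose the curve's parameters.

The downward slope matters most, and neither resource can safely give it to me. Both could suggest 10 or 11 points per minute, while an instrument like ours shows nearer 4. Reported saturation depends on the sampled tissue and the algorithm, so I mustn't steepen the curve just because time-domain systems can see deeper. Trainees who learned that curve would mistake normal recordings for cuff failures.

I'll start at 70% and use baseline minus rate times duration, giving 70 − 4 × 2 = 62% at release. Recovery will run at about 1 point per second into an overshoot. I'll add variants falling at 3 and 5 points per minute, plus a prompt to confirm that the finger pulse has gone.

The label will specify a healthy young adult at rest with about 4 mm of fat. Even for that case the evidence is modest. Before distributing it, I'll record a few real occlusions on our unit, fit the first-minute decline and the rise from release to baseline, and adjust the parameters to match.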